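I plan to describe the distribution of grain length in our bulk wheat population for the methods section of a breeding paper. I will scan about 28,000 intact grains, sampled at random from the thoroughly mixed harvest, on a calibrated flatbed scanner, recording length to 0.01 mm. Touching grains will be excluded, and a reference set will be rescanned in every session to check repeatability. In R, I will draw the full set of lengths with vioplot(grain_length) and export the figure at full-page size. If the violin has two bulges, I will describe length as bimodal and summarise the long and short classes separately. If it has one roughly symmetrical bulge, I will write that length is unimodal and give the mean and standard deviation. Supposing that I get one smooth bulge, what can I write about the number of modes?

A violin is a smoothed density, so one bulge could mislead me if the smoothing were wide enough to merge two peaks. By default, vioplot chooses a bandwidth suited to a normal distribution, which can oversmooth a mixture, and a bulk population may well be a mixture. Can I count on 28,000 grains to make that smoothing negligible? Textbook formulas suggest so, but default vioplot can still draw one bulge from tens of thousands of values with two real peaks, a behaviour seen in limited experimental testing that those formulas would not predict. Two equal classes about two and a half of their own standard deviations apart can be merged this way. Enlarging the figure would only enlarge the same smoothed outline.

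One bulge alone therefore does not let me state the number of modes. I will first run diptest::dip.test(grain_length), spreading tied values randomly within their 0.01 mm rounding interval, and draw a finely binned histogram. If the test rejects unimodality and the histogram shows two clear peaks, I will describe length as bimodal whatever the violin looks like. If neither suggests a second peak, I will write that there was no evidence of multimodality, name the two checks, and give the mean and standard deviation.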